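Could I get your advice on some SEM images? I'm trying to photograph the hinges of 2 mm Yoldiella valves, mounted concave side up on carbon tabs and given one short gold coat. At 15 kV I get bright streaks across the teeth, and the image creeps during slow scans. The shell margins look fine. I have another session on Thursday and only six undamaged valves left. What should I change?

That is almost certainly charging. The teeth are shadowed during coating, and a cupped valve barely touches the tab.

Run a little carbon or silver paint from the stub to the shell edge, away from the hinge, and dry it overnight. Then give two or three further gold coats of about 5 nm each, tilting the stub 30 to 45 degrees and rotating it between coats. Leave mounted valves in place, since lifting them often breaks them.

On Thursday, start at 5 kV with a small spot size and average fast frames. If streaks persist, drop to 2 kV, or use backscattered electrons in low vacuum if available. Try everything on a damaged valve first, checking that a slow scan holds still before committing your six.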